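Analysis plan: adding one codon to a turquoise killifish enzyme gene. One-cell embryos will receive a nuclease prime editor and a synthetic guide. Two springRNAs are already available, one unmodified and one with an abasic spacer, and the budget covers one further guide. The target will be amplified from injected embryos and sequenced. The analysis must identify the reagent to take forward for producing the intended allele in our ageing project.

The usual approach is to pick the guide with the highest proportion of correct products among edited reads, but that proportion can rise without a single extra correct allele. In zebrafish embryos, an abasic spacer reduces products containing copied scaffold without detectably increasing exact insertions, unlike in cultured human cells. A short homology arm increases exact insertions severalfold, probably because annealing defines the junction that end joining would otherwise repair imprecisely. We will therefore proceed as follows.

1. The remaining guide will be a pegRNA. Its scaffold will be followed by a homology template of about 13 nt, the reverse complement of the codon, and a 10–13 nt primer-binding site. The template and binding site will be reverse complements of the PAM-containing strand just downstream and just upstream of the cut, respectively.
2. All guides will be end-protected and injected with editor mRNA, which tends to cause fewer indels than ribonucleoprotein for an insert this small. We will incubate at 32°C, as for zebrafish, after confirming that our embryos tolerate it.
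3. We will sequence about ten embryos separately per guide.
4. Each read will be classed as exact, imprecise insertion, indel only or unedited. Reads containing scaffold will count as imprecise and will never be treated as recoverable exact reads.
5. For each embryo, we will calculate yield as exact reads over all reads, and precision as exact reads over all edited reads.
6. Yield will determine the choice of guide and the number of fish raised. Higher precision alone will not count as greater output.
7. Germline transmission will be measured separately by sequencing offspring.

Our expectations come from a handful of zebrafish loci, so the pilot must establish whether they hold in killifish. Groups this small could also miss a modest benefit from the spacer.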